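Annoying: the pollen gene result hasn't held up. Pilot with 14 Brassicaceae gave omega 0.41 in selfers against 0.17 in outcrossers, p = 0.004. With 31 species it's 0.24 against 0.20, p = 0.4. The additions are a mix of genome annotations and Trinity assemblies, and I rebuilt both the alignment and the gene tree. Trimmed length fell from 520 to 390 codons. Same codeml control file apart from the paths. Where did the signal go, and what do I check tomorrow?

I'd first suspect the added sequences and rebuilt alignment, given that a quarter of the codons vanished, though the pilot may simply have overestimated the effect.

Start tomorrow by cutting the new alignment down to the original 14 species, keeping its 390 codons, and running it on the pilot tree.

- If the signal disappears, alignment or trimming is responsible. Partial Trinity transcripts may have forced out informative columns, so drop sequences under about 80% of full length and realign by codon. Inspect the lost 130 codons too, since misalignment there could have created the pilot result.
- If it survives, check the additions for paralogues, chimeras and wrong isoforms, especially in polyploids. Look for long or misplaced branches, confirm orthology by reciprocal searches or synteny, and rerun without the suspects.
- If the sequences are sound, check the tree. Confirm that the #1 labels mark the selfers, that internal branches follow the pilot's rule and that the new mating system assignments are right. Try the species topology too.

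Also drop each pilot selfer in turn to see whether one lineage carried the result, and repeat the full fit from a few starting omegas. If everything checks out, trust the 31 species: there's no good evidence of a general difference in this gene.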